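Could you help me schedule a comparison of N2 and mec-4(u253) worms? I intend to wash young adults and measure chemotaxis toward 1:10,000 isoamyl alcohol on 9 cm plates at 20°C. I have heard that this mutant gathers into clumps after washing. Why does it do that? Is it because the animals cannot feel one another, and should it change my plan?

Calling a low mutant score an olfactory defect could be a mistake if the odor went on while the animals were still bunched together. Washing does make this strain clump, for around 15 minutes, but the cause is unknown. Loss of touch is one possibility, as are crowding and strain background. The holdup might cost them the best of a fading gradient, or they might arrive later with the same final score.

You can plan without knowing the cause. Center the washed adults on unseeded plates with nothing spotted, and draw off the liquid. Allow both genotypes 15 minutes, extending the wait for both if clumps remain. Put 1 µL of your dilution on one side and 1 µL of ethanol opposite. Five minutes later, add 1 µL of 1 M sodium azide to each spot.

After an identical period of over 2 hours, count paralyzed animals in one stereomicroscope field per spot. Report (odor − control) / (odor + control) with the fraction trapped, and include ethanol-only plates for side bias.

This timing is practical, though it has not been shown to beat an immediate start. Use it for N2 and the mutant alike.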